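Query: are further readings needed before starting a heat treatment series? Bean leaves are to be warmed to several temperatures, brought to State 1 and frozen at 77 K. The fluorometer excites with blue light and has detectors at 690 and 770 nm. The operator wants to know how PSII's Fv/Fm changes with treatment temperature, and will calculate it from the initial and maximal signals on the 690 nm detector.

When extra readings matter. A wavelength scan is called for when far-red Fv/Fm is used to estimate spillover from PSII to PSI. Direct PSII emission in that channel imitates transfer, and in State 1 leaves such as spinach, moving beyond about 750 nm raises the apparent value.

What applies here. The result comes entirely from the 690 nm detector, where PSII emission is the signal you want. Nothing recorded at 770 nm enters the calculation, so the make-up of that light cannot affect the answer.

What to do. Keep the light pretreatment and freezing procedure the same for every leaf, and keep frozen samples dark until measurement. Subtract the detector background, read F0 at the start of illumination, and read Fm once the trace has levelled off. Calculate Fv/Fm = (Fm − F0)/Fm for each leaf and plot the replicates against treatment temperature, alongside unheated controls.

Run the series as planned and report the 690 nm values, with no far-red scan or correction for a PSII share.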